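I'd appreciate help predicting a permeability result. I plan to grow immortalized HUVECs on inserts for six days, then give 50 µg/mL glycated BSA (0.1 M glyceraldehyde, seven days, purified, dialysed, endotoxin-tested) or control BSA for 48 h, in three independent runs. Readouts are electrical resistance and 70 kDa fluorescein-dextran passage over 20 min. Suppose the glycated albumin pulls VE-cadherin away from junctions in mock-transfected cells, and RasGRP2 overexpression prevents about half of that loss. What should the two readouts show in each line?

In mock-transfected cells, glycated BSA should lower electrical resistance and increase dextran passage relative to control BSA. In RasGRP2-overexpressing cells, expect a smaller rise in dextran passage and probably a smaller fall in resistance, leaving the barrier between its own control and the treated mock cells. With control BSA, both lines should stay near their baselines.

VE-cadherin holds neighbouring endothelial cells together, so its withdrawal opens paths between them. Ions cross more easily, which lowers resistance, and gaps admit 70 kDa dextran, which an intact monolayer largely holds back. Retaining half of the VE-cadherin that would have been lost should mean fewer or smaller gaps. This also fits RasGRP2's role in activating Rap1, which stabilises endothelial junctions.

Dead cells leaving holes would move both readouts the same way, but that would require this dose to kill and detach cells faster than their neighbours could close the spaces. At 50 µg/mL, you are adding less than 1 µM albumin, a modest dose for glycated protein, to an established monolayer of immortalized cells. Dialysis removes the free glyceraldehyde that would be the likeliest source of acute toxicity, and you have tested for endotoxin. Substantial killing is therefore unlikely, and the VE-cadherin loss you suppose is enough to account for the leak.

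The protection need not be exactly 50% in either assay, because permeability is not proportional to junctional VE-cadherin. Dextran will probably show it more clearly, since it depends on larger gaps, whereas resistance also reflects tight junctions and has a narrow working range in HUVECs. Subtract the blank insert resistance, express each line relative to its own control BSA, and compare the size of the treatment effect between lines across your three runs.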